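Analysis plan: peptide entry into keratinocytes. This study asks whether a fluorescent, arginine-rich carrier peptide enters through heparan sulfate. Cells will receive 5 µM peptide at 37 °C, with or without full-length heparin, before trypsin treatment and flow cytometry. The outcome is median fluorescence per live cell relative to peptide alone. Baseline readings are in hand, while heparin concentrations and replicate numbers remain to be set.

Tests will be two-sided, because long chains can aggregate excess peptide and raise uptake severalfold, probably through endocytosis. Low doses can also inhibit, so a dose series will precede replication. Peptide-to-chain molar ratios will span both sides of the chain's capacity, estimated as the magnitude of its charge divided by the peptide's. The competition control will use a ratio no higher than a third of that capacity. We will attribute an increase to aggregate endocytosis only if light scattering shows particles, the effect reverses at 4 °C and short fragments give no boost.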